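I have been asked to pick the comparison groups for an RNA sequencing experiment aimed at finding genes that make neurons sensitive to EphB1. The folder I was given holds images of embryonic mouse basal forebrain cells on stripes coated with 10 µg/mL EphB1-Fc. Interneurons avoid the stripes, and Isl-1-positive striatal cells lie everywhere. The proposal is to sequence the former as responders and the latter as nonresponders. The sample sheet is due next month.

The whole gene list depends on that nonresponder label, and I cannot trust it yet. Enough EphB1 to repel interneurons may be too little to stop striatal cells. I could end up comparing two responsive populations and discarding the sensing machinery they share.

Before submitting anything, I will run 50 µg/mL EphB1-Fc with 80 µg/mL clustering antibody beside 10 with 30, each with Fc controls matched for molarity and antibody. After two days I will calculate D_on/(D_on + D_off) for each population from somata per unit area.

If striatal preference rises above 0.5 while controls stay near it, the sequencing question becomes why one population accumulates and the other withdraws. I would need movies before describing that as stopping. If it stays flat, I will compare phospho-Src at tyrosine 418 on and off the stripes, and go higher if it differs.

The required dose is poorly established and may depend on our lot, so the labels stay blank until I have seen these coverslips.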